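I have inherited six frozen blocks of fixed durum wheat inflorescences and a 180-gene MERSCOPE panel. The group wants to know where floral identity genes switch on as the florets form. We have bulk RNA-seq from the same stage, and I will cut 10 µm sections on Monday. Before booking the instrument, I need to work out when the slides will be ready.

My instinct is to wait for the sections to vanish into the gel. But proteinase K and detergent should leave cell walls standing, and wheat can decode well while still plainly visible. I could waste all six blocks waiting. What matters is whether fluorescence from the tissue drowns the spots.

So before hybridizing I will take a 10× DAPI-channel picture, photobleach in 70% ethanol for 3–8 hours, and repeat the picture with the settings unchanged. After hybridization and embedding, the slides get a single day in proteinase K clearing buffer at 47 °C. They can then sit in plain clearing buffer at 37 °C for one to four days, which gives me my booking window.

On the morning of the run I will look again, adding 3 hours of bleaching if the glow persists. Then I will stain with DAPI and PolyT and load if background is down and nuclei are distinct.

There is no established brightness threshold, so I will check my saved pictures against blank barcode rates, marker locations and agreement with our bulk data. I will also mount spares, since adhesion and RNA quality vary.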